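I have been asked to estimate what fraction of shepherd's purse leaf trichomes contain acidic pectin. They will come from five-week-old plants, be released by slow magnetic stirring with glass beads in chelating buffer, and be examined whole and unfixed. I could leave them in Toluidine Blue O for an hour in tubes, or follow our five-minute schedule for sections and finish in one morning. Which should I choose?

The quick schedule was made for material that has been sliced open, and I would be applying it to something still enclosed. Where an agent has trouble reaching its target, a weak response is easily blamed on the target. Antibiotics can look ineffective against bacteria inside intact catheter pieces implanted in mice, yet work when the tubes are split, probably because the drug can then get in.

My unbroken trichomes could be those closed tubes. If so, I would report too few as containing pectin, and the positives might merely be the damaged ones. In Arabidopsis, vortexed trichomes colour within five minutes, while stirred ones mostly need longer and are pink-purple at an hour. Injury probably explains the difference. For shepherd's purse this is only a suspicion, and the timing needs establishing.

I will start with the hour, using 20 µL each of suspension and 0.02% dye, in the dark at room temperature. First I will sample at 5, 30, 60 and 120 minutes, alongside a vortexed portion. If entry is slow, the stained fraction should climb with time, and I will adopt a time at which it has levelled off.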